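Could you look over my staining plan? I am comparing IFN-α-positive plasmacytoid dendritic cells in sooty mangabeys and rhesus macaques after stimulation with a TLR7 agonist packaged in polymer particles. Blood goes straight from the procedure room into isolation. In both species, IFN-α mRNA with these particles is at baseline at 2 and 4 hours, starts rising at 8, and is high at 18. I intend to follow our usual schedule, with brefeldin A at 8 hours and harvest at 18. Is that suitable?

Yes, keep your schedule. An 8-hour block causes trouble when cells have already released most of their interferon, as can happen with inactivated SIV, where induction is strong by 2 hours and mangabeys taper off first. With your particles, transcription is only beginning at 8 hours in both species. There is no early burst to lose, and your collection window covers production.

Continue isolating immediately, with equal handling times. Give the cells, at 4 million/mL, 30 minutes in 1 ng/mL IL-3, then add the particles. Include unstimulated and empty-particle wells. Add brefeldin A to 10 µg/mL at 8 hours and harvest at 18, as planned.

Use 10 µM CL097 as the positive control. Because that soluble agonist acts quickly, block those wells at 2 hours.

Report the IFN-α-positive share of live, lineage-negative, HLA-DR-positive, CD11c-negative, CD123-positive cells. Provided background is under 2% and about half the cells respond to CL097, you can compare the species in the ordinary way.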